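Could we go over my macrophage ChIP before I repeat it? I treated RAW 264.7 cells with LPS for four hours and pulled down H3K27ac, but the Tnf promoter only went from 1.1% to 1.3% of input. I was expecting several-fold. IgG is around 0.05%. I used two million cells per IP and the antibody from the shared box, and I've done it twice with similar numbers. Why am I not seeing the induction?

My best bet is that the Tnf promoter is already well acetylated and four hours is too late to catch its rise. Tnf is a primary response gene, poised in resting macrophages, and its transcription peaks within about an hour. At more than 20 times IgG, your pulldown appears to be working.

These are the causes I would consider, in order:

1. The timing and locus leave little room for an increase. Try 0, 30, 60 and 240 minutes, and add Il6 or Il12b, which start low and are induced later.
2. Nucleosome loss is masking the gain. Run total H3 alongside and report H3K27ac divided by H3. Add primers about 300 to 700 bp downstream of the start site, outside the depleted region.
3. The cells responded poorly or were already activated. Use a fresh LPS aliquot at 100 ng/ml on low-passage, subconfluent cells. Many spread, vacuolated cells in untreated dishes suggest prior activation, so thaw a new vial and check for mycoplasma.
4. The shared antibody is giving nonspecific signal, which IgG cannot reveal. An active promoter such as Actb should be roughly tenfold or more above a gene desert. If it isn't, use a fresh ChIP-validated vial at about 2 µg per IP.

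Before repeating anything, run Il6, Actb and a gene desert on your leftover ChIP DNA. If Il6 rises, both the stimulation and the ChIP worked, and the issue is specific to Tnf. If Il6 is flat but Actb is well above the desert, suspect the stimulation.

For the repeat, two million cells is plenty. Add 5 to 10 mM sodium butyrate to the harvest and lysis buffers to preserve acetylation, and keep a parallel well for RNA. If Tnf mRNA rises strongly at one hour while its acetylation stays flat, accept that result and use RNA polymerase II ChIP in the gene body to show induction.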